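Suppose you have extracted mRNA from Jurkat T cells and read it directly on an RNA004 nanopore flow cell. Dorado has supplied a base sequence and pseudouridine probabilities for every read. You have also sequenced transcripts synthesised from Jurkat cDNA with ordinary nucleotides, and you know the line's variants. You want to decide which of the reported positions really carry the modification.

Score each position from Dorado's modification calls minus background, giving U-to-C mismatch no vote. The reason lies in how a read is made.

Pseudouridine perturbs the pore current. RNA002 basecallers often turned that disturbance into a C. RNA004 basecalling usually writes U and reports the modification separately, so real sites can lack mismatches. The C reads that remain may be variants or mapping errors and cannot be counted as modified.

That leaves M modified and K canonical reference-matching reads. Exclude variants and require M + K ≥ 20. Some of M arises from ordinary uridine, at a rate depending on the nine bases that the pore model spans. Your synthesised RNA contains no pseudouridine, so under identical model and thresholds its flagged fraction for that centred 9-mer estimates this rate, b. Hence

score = M/(M + K) − b.

Retain and rank scores of at least 0.20. Subtraction cannot prove chemical identity, so high confidence needs independent confirmation.

This may not hold in every context, and reports from other labs differ. Test your priority sites against matched oligonucleotides with and without pseudouridine.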